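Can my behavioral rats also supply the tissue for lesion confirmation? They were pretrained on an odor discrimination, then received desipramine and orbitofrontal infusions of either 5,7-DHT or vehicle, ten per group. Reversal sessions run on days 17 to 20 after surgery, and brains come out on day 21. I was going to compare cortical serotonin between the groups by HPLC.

Yes, use those rats. A separate verification cohort matters when tissue is taken months after a local infusion, because orbitofrontal serotonin can be back to normal by about three months. Your day 21 collection immediately follows the decisive sessions, when serotonin should be around a fifth of sham.

Compare raw concentrations against shams, and check selectivity with noradrenaline, dopamine and adjacent cortex. For 80% power at two-sided 0.05, you need about 16 × (SD/difference)² + 1 per group. An assumed 30-point SD and 80-point deficit require four, so ten is ample.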